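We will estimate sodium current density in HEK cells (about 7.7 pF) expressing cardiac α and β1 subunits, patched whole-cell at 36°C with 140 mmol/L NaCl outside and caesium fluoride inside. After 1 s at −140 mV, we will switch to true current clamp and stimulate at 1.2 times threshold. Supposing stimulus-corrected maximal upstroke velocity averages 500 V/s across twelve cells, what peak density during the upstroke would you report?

Let's start with charge balance. In a small, effectively isopotential cell, once we remove the stimulus contribution, net inward ionic current equals capacitance times dV/dt. Since 1 V/s corresponds to 1 pA/pF, 500 V/s gives us 500 pA/pF, or about 3.85 nA at 7.7 pF.

We might worry that voltage runs freely, so activation, inactivation and driving force all change during the upstroke. That can make upstroke velocity a nonlinear measure of available conductance. But we are asking for the current actually flowing during that upstroke, and charge balance holds at every instant. Other currents would have to approach 400 pA to shift our answer by 10%. With caesium inside a well-sealed HEK cell, we expect roughly tens of picoamps.

We should also consider pipette capacitance, because the sodium current charges whatever remains unneutralised and our cell is small. With ordinary neutralisation in true current clamp, a rough residual of 0.2 to 0.5 pF would make us read only about 3 to 6% low.

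So we report a mean peak inward sodium current density during the upstroke of about 500 pA/pF (−500 pA/pF by the usual sign convention), or roughly 3.9 nA per cell, at 36°C after a prepulse giving essentially full availability. It need not equal the peak of a voltage-clamp current–voltage curve.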